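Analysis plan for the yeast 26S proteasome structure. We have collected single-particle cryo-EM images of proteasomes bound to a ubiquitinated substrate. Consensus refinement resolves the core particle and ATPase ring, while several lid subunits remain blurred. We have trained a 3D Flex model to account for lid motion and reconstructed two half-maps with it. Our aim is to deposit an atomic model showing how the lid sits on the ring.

The usual approach is to quote the tightly masked Fourier shell correlation (FSC) and refine everything against the flexible map at that resolution. However, one deformation model serves both half-maps and may introduce matching noise. When that noise sits mostly in solvent, the masked curve can look faultless. Noise substitution corrects for mask-induced correlation and does not settle this question.

We will therefore keep a gold-standard focused refinement of the same particles as a control. For each reconstruction, we will compute FSC = Re Σ(F₁F₂*) / √(Σ|F₁|² Σ|F₂|²) in every shell, where F₁ and F₂ are the Fourier coefficients of the unfiltered half-maps. We will do this without a mask and then with an identical tight mask.

The deciding evidence will be the unmasked curve, inspected out to Nyquist. An earlier fall than in the masked curve is expected. A high-frequency plateau, bump or rise missing from the control will be treated as probable overfitting, and its onset recorded. A feature common to both will prompt a search for a shared cause, such as duplicated particles. We will also compare density and local resolution between maps, separately for the core and each moving lid region.

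If the curve is clean and density improves, we will refine against the flexible map to its local resolution.

If it is suspect, that map will serve only for lid regions resolved at clearly coarser resolution than the onset. We will low-pass filter it to their local resolution or slightly coarser and fit known subunit structures with distance restraints, without interpreting side chains. The complete model will then be refined against the focused map with reference restraints.

Finally, we will check the helices against the filtered density, calculate model-map FSC against the focused map, and report masked and unmasked curves along with the map supporting each region. We will not present a clean curve as proof that bias is absent.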